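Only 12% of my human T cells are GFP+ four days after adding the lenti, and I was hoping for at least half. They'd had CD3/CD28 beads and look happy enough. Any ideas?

My best bet is too little functional virus per cell, since titres measured on 293T cells overstate what you get in T cells, and freeze-thaws lower them further. Next is timing: VSV-G vectors enter through the LDL receptor, which rises with activation, so add virus about 24 hours after the beads.

Poor contact is the third candidate. Use concentrated vector with cells at about one million per mL in 100 IU/mL IL-2, on a RetroNectin-coated, non-tissue-culture plate. Spin at 1,000 g for 60 to 90 minutes at 32°C, leave the beads in, and feed the next day. Protamine sulfate at 5 to 10 µg/mL is a cheaper enhancer. Check the construct too, because CMV promoters and GFP after an IRES can be dim in T cells. A smear merging with the negatives suggests this, and EF1α with a 2A-linked GFP usually helps.

To sort these out, try a fresh aliquot at MOIs of 1, 5 and 20 in a 96-well plate, with and without RetroNectin and spinning, and titrate on 293T cells alongside. Poor results in both cell types point to the prep, while a steady rise with dose means you need more virus. If you still fall short, try transducing for 24 hours in medium thickened to about 3 centipoise with methylcellulose, which may prolong contact between virus and receptor. This isn't well established in T cells, so run ordinary medium alongside.

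If you need this batch, sort the GFP-positive cells and expand them for another week.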